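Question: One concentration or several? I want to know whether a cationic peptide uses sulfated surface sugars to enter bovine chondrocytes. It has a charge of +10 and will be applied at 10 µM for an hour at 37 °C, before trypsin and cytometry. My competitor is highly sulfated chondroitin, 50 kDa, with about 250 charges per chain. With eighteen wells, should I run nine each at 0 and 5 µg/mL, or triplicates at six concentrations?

Best answer: The choice turns on whether the response must run in one direction, and with a competitor that binds many targets per molecule, it needn't. While targets are in surplus, long chains can gather them into particles that cells swallow. Once chains are plentiful, targets are spread thinly and competition takes over.

At 5 µg/mL you have 0.1 µM chains, or 100 peptides for each, and a rough capacity of 25. Nine replicates there might give a very convincing increase, which you could mistake for proof that surface sugars don't matter.

Take the six concentrations. Both heparin and highly sulfated chondroitin can enhance homeodomain uptake at low doses and inhibit it at high ones. With heparin the gain can be severalfold, probably through endocytosis of aggregates. Your peptide may differ, since low-dose heparin inhibits another peptide for unknown reasons, and arithmetic alone won't give you the direction.

Use 0, 2, 5, 20, 60 and 180 µg/mL. Sites roughly equal peptide at 20, and 60 is the lowest dose that I would call a competition control. Check for particles by dynamic light scattering, including peptide alone. Follow up any increase with short chains, and with a 4 °C pair of wells with and without competitor. Attribute it to aggregate endocytosis if it comes with particles, disappears with short chains and reverses in the cold.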